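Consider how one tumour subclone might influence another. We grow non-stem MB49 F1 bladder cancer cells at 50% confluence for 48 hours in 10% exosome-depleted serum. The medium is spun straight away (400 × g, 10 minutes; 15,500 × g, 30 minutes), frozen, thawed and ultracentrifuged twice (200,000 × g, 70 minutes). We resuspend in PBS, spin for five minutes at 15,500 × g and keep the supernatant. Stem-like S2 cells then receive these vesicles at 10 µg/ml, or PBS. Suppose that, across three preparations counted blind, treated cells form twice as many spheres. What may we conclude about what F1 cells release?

Material from broken cells could accompany vesicles into the pellet and be mistaken for something that living F1 cells release. To explain a doubling, it would have to supply much of the preparation's activity. Here the cultures are subconfluent and supplied with serum for only 48 hours, so little death is expected. Cells and large debris are removed before freezing, which avoids rupturing them into the medium. The second ultracentrifugation reduces soluble carryover, and the final spin removes large aggregates. Some small fragments will remain, but they are unlikely to dominate.

Serum is another possible contributor, since even depleted serum contains sedimentable protein and lipoprotein that a PBS control lacks. If the entire 10 µg/ml dose were serum protein, it would equal roughly 0.03% serum by mass. Ordinary carryover is therefore a weak explanation, and an active component would have to be selectively concentrated through both spins. That is possible, but less likely than activity from the cells. Unconditioned medium processed identically would check it directly.

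The reasonable conclusion is that F1 cells release material, recovered in a fraction enriched for small extracellular vesicles, that roughly doubles S2 sphere formation at 10 µg/ml. This supports a route by which a non-stem subclone can influence a stem-like one without contact. Vesicles are the likeliest carriers, although the experiment does not identify them specifically as exosomes, name an active cargo, or show that the same effect occurs at the concentrations present in a tumour.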